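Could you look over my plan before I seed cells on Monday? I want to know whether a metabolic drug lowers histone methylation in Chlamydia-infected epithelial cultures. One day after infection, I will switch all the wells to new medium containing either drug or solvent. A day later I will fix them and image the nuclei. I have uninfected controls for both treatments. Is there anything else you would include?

Yes, include infected wells that you leave completely alone, and skip the switch if your drug is soluble. Feeding at one day can itself blunt the hypermethylation you measure at two. Your solvent control would be properly matched, but both arms could lose part of the phenotype without your seeing it.

Instead, pull roughly 100 µL from each treated well, blend in stock or solvent, pipette it back, and rock. For the amount, multiply well volume by the target concentration, then divide by the difference between stock and target concentrations. Add a group that receives only new medium, and give all four groups uninfected partners.

Score nuclei individually, excluding inclusions, for brightness and for the share above double their uninfected partners' mean. Once the undisturbed wells show hypermethylation, see how far the fed and solvent groups fall below them. That check matters because the feeding effect is known from HeLa cells, and this workaround has not been directly validated. Finally, judge drug against solvent, and measure bacterial load to catch an indirect antibacterial effect.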